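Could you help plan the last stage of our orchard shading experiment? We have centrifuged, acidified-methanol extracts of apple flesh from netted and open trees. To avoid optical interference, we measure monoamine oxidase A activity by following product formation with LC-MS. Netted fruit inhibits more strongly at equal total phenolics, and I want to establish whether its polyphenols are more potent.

Normalising to total phenolics is usual, but it credits polyphenols with everything in the vial. Apple extracts retain thaumatin-like protein, a fraction that inhibits this enzyme whichever detector you use. First, examine both treatments on a reducing, Coomassie-stained 15% SDS gel for a band near 33 kDa. Next, separate the protein on Superdex 75 under non-denaturing conditions, collecting late polyphenols beyond one column volume. Confirm those pools lack the band and requantify their phenolics. Finally, repeat your assay on crude extracts, protein and pools with matched blanks, comparing treatments fraction by fraction.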